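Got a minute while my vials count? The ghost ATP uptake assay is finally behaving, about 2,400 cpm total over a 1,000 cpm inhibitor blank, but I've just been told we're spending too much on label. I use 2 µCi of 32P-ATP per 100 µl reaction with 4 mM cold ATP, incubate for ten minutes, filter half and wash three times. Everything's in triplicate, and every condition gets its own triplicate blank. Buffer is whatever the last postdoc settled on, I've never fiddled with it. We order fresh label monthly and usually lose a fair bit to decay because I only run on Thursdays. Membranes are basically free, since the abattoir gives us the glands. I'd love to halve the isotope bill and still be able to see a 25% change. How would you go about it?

Drop to 50 µl reactions at the same concentrations and filter the lot. You currently throw half your label away, so 1 µCi will give you the same counts. Stop with 2 ml of ice-cold wash buffer and rinse the tube onto the filter.

Then spend those free membranes. You take up less than 0.1% of the ATP, so two or three times the protein should raise the signal, provided the filters run fast and uptake stays linear. Lowering cold ATP to 2 mM may also give roughly half as many specific counts again, though absolute rates won't match your old data.

Check the buffer's chloride too. Uptake rises and then falls steeply with chloride, and the optimum drops as ATP drops, so cutting ATP alone could push a working assay into inhibition. Choose your ATP first, then try 2, 5, 10, 15, 20 and 30 mM KCl in 0.3 M sucrose, 10 mM HEPES at pH 7.2 and 5 mM magnesium acetate, each with its own blank. A first guess for the peak is 10 to 20 mM at 4 mM ATP, and 5 to 10 mM at 2 mM. Avoid sulfate and phosphate, since a few millimolar of either can halve uptake.

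A 25% change is only 350 cpm, which is marginal for triplicates once scatter exceeds about 5%, so lowering the blank is worthwhile. If a sample without membranes gives most of that 1,000 cpm, presoak the filters in 1 mM cold ATP. Conditions with the same membranes, ATP and buffer can also share blanks once you've confirmed they agree. Six conditions sharing six blanks take 24 tubes instead of 36.

With a 14-day half-life, three weeks costs you nearly two thirds of your stock, so order less, for Wednesday delivery, and bunch experiments into the first two Thursdays. If you need weekly runs or small packs are barely cheaper, price up tritiated ATP, which needs scintillant but keeps for months.

Next Thursday, compare your current assay with the 50 µl version at normal and triple protein, and run the chloride series alongside. Keep whichever gives the best net signal relative to scatter, and if it doubles, go down to 0.5 µCi.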